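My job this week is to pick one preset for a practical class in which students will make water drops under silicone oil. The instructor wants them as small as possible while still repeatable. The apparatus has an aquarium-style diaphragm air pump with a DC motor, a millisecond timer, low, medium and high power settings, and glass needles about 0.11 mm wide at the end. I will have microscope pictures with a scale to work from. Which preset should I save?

The likely answer is high power, provided that means full motor drive, with a very short burst. For water and a needle this wide, that combination gets down to around 25 nL in 10 ms or less. Low sounds like the setting for small drops, yet it has to run longer to eject reliably, so its smallest usable drop holds about double.

Here is my order of work.

1. I will let the electronic timer switch the pump, and try high power for 10 ms.
2. I will take pictures of repeated shots in the oil with the scale showing. Volume is πd³/6, which applies only to whole, spherical drops. I am looking for diameters near 363 µm. Twice that volume is only about 457 µm across, so I must measure instead of judging by eye.
3. Staying on high, I will try shorter and longer bursts and note both limits of consistent ejection. I cannot simply save the timer's lowest value, because no pressure makes an overly brief pulse stable. Whether longer bursts on high also become erratic is less certain, and my pictures will tell me for this apparatus.
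4. I will map the low setting in the same way, then compare each setting's smallest stable drop and its spread. Our pump may not behave like the single design for which these numbers are established.
5. I will fit a line of volume against duration through the stable points, and test the preset on a new batch of drops. Any replacement needle, different liquid or change of pressure will need its own calibration.

The handout should tell students to expect a standard deviation of roughly 15% of the volume, and that turning the power down will not reduce it.

Assuming high makes the smaller stable drop, I will save high with its shortest stable burst. Failing that, I will save whichever setting makes the required drop with less variation.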